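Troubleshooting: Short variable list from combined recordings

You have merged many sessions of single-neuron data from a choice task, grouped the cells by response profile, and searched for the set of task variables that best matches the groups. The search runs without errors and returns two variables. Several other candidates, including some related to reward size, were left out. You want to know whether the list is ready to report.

Establish the count independently: add variables to a regression while each explains at least another 5% of responses. Then, among subsets of that size, select the one whose nearest-variable assignments share the highest adjusted mutual information with your clusters.

The unrestricted maximum tends to omit real variables. Correlated signals and session drift can fuse clusters, and chance correction penalises larger sets. Two could mean about four, but no general multiplier is established. Check by simulating known variables with your correlations, noise and drift and counting how many you recover.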